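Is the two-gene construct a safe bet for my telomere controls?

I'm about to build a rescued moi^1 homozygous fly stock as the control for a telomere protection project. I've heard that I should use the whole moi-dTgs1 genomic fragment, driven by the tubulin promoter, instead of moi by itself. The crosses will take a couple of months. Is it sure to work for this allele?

Yes, that is the established rescue for moi^1. It restores viability and dTgs1, improves larval movement and strongly reduces the adult defects. The allele roughly halves dTgs1 in larval brains, and moi by itself leaves that shortage in place, with about a fifth of adults showing wing expansion and ptilinum retraction defects.

Don't inactivate dTgs1 out of concern about dosage. A catalytically dead version leaves nearly as many adults affected, and flies are viable with either one or two copies of the complete construct. Set up your crosses with the tubulin-driven fragment, keeping both coding sequences intact.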